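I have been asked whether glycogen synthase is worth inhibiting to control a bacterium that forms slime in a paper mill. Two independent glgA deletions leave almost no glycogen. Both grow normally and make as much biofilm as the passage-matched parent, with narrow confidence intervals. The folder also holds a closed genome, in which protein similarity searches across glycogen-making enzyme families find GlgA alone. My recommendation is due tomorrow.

Could an untouched copy be running the biofilm? That can happen when a paralog makes little of the total product yet controls the behavior, as PPK1A does in Acinetobacter baumannii. Reports of such splits are mixed, so each organism needs its own check. Here the check is already in the folder: the genome is complete, and the protein search found one enzyme. Deleting it covers the family. I will take the result at face value and recommend dropping glycogen synthase as a biofilm target under these conditions.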